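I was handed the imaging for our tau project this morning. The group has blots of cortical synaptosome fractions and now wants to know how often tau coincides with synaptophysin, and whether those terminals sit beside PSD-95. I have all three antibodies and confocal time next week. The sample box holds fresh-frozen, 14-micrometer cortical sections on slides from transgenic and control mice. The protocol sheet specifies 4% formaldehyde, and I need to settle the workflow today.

Is there any reason to question the fixative? There would be if I were fixing synaptosomes floating in a tube. Formaldehyde clumps those even during a short, cold treatment, which can put unrelated presynaptic and postsynaptic particles side by side. For that material I would use EGS, capture on charged glass and a test for aggregates. But my samples are sections. Each terminal is held in the surrounding tissue, with no opportunity to drift into another. I will keep the formaldehyde.

1. I will choose slides at matching cortical levels and have them coded, so that both genotypes go through every staining batch without my knowing which is which.
2. After letting them dry briefly, I will fix in 4% formaldehyde in PBS for 10 minutes at room temperature, working in the hood, and wash three times.
3. I will permeabilize and block for an hour in 0.2% Triton X-100 with 5% normal serum. If any primary was raised in mouse, I will also block endogenous mouse immunoglobulin.
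4. The primaries will go on overnight at 4°C. I should try spare sections first, since PSD-95 can be hard for antibodies to reach in tissue.
5. Next day I will wash, apply cross-adsorbed secondaries for an hour, wash again and mount. Slides with single labels or no primaries will reveal bleed-through and background.
6. I will collect stacks from the same layers at constant settings, checking channel alignment with multicolor beads.
7. I will score overlap using preset criteria, then repeat with one channel rotated to estimate coincidence in dense neuropil. Each mouse counts as one replicate.

My report should describe proximity at confocal resolution, since that alone cannot prove that tau lies inside a terminal. The fixation on the sheet stands, and I can start the spare slides tomorrow.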